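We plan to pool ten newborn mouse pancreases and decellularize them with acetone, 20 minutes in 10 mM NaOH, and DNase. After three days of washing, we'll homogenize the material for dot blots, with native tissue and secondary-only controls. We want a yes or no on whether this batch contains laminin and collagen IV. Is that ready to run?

Stripping the cells from very young tissue raises the question of whether the remainder can hold its shape. Newborn pancreas collapses under this treatment, probably because its matrix still depends on the cells for support. Anyone studying its architecture should first crosslink the intact organ with 5 mM EDC for 5 minutes.

For collapse to mislead you, though, your readout would have to depend on shape. Collagen and laminin remain in collapsed scaffolds, and you will be grinding yours up anyway. Expect compact, dense material, which will answer your question perfectly well. Run the plan as written, without crosslinking, and read the blots against your two controls.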